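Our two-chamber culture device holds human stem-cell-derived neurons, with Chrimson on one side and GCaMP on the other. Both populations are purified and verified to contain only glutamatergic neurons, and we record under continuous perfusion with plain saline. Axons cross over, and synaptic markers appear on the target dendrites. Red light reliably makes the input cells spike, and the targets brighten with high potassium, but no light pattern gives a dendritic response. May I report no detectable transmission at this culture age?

Yes, you may. In an intact brain, inhibition can conceal a working connection, and silence would call for a repeat under GABA receptor blockers. Your perfused cultures contain no inhibitory neurons, so that step has nothing to relieve. Proceed with the normal analysis. Calculate dendritic ΔF/F = (F − F0)/F0 against the prestimulus mean, average within each independent culture, and compare with illuminated cultures lacking Chrimson. Include your spiking and potassium checks. Word the finding as no detectable evoked calcium response, since weak synaptic currents can escape imaging.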